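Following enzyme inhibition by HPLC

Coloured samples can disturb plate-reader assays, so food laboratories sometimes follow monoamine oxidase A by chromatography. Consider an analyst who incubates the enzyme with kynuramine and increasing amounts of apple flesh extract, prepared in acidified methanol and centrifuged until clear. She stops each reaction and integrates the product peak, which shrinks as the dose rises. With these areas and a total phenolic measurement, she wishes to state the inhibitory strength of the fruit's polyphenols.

The customary treatment plots peak area against gallic acid equivalents, which wrongly assumes that only phenolics act on the enzyme. Clear apple extracts retain thaumatin-like protein, on the order of a few tenths of a milligram per gram of flesh, and this protein fraction also inhibits monoamine oxidase A. Resolving the reaction product cannot reveal which constituent slowed its formation.

First examine the extract on a reducing 15% SDS gel, loading the equivalent of 20–35 mg of flesh. Coomassie staining shows the protein near 33 kDa, above its predicted 26 kDa.

Next, fractionate by non-denaturing gel filtration before any incubation. On Superdex 75, protein emerges around 0.6 column volumes. Phenolics adsorb, so collect beyond 1.3 volumes, release the remainder with a small NaOH injection and neutralise immediately. Verify that the phenolic pools lack the band and determine their concentrations afresh.

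Finally, repeat the HPLC assay on whole extract, protein and phenolic pools, each against its own buffer. Express the protein's potency in protein units, recognising that it may still carry bound phenolics.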